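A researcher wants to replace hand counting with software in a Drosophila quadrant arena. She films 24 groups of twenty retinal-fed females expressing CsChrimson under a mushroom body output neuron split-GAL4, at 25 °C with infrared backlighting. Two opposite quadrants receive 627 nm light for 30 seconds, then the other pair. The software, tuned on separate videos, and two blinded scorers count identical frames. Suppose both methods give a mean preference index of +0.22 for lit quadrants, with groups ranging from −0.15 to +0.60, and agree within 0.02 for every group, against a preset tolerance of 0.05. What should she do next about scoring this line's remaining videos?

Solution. The quantity to judge is the disagreement between methods, set against the differences she wants to measure. Preference index is lit flies minus unlit flies, divided by the total. With twenty females, assigning one to the wrong side changes a frame's index by 0.10. A worst discrepancy of 0.02 therefore amounts to one net misplaced fly in every five frames. That is less than half the preset tolerance and about a tenth of the mean preference.

Next, consider whether the spread from −0.15 to +0.60 signals trouble. Twenty flies choosing independently with a mild bias give a single-frame standard deviation near 0.22. Averaging frames reduces that, while social behaviour and real group differences increase it, so this range across 24 groups is unremarkable. Both methods see the same spread, which places its source in the flies. It also strengthens the comparison, since agreement holds from slight avoidance to clear attraction. The implied standard error of the mean is around 0.04, twice even the largest scoring discrepancy.

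Then ask whether the methods could agree for the wrong reason. Overfitting is answered by tuning on separate videos, and scorer expectation by blinding. Red light leaking into the infrared image could upset detection in lit quadrants, and touching flies could merge at the borders, but people are unlikely to make the same mistakes as a thresholding routine. Both illumination patterns were included, and any such errors stayed within 0.02 in every group.

Finally, flies can see 627 nm light to some degree, so attributing the preference to these output neurons depends on the usual genetic controls. That bears on what the behaviour means, but it cannot change where a fly stands in a frame or which method should count it. The remaining videos come from the same line and assay that she has just validated.

She should score the rest of this line's videos with the software at its present settings and stop hand counting. The evidence supports that with high confidence.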